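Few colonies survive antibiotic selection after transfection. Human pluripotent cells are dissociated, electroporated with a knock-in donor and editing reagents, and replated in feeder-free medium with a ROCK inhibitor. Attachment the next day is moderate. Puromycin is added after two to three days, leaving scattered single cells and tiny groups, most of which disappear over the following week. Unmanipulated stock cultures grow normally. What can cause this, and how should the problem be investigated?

The likeliest cause is that few cells have integrated the donor, and those few are too isolated to survive selection. Transient resistance from unintegrated plasmid can explain the delayed losses.

1. Selection may be too early or harsh. Wait four to five days, until roughly 60 to 70% confluence, and use the lowest puromycin dose that kills parental cells at that density, typically 0.25 to 0.5 µg/mL.
2. Recovery may be poor. Plate about one million cells per six-well plate well, use CloneR or CEPT, and renew survival support when selection thins the culture. Reduce toxicity with less donor DNA, prepared endotoxin-free.
3. Editing may be inefficient. Check cutting at 72 hours, and confirm that the guide cuts near the insertion site and cannot recut the edited allele.
4. Resistance may be weakly expressed. Promoterless cassettes need an active locus and the correct frame. Otherwise, use CAG or EF1α.

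To distinguish these, compare mock, GFP plasmid and full editing electroporations, each with and without puromycin. Poor mock survival implicates handling, little GFP implicates delivery, and death only with editing reagents suggests toxicity. Run junction PCR before selection, since detectable integration without survivors points to selection or cassette expression.

If colonies remain scarce, try transient p53 inhibition or fluorescence sorting, then check the resulting clones for genomic abnormalities.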